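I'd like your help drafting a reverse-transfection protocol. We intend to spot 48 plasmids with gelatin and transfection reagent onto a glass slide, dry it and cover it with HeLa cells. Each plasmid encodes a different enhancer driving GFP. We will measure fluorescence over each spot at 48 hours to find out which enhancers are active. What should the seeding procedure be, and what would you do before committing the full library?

Run a small pilot to decide whether to wash. The customary rinses increase cross-contamination when HEK293 cells are seeded on dried lentiviral arrays over fibronectin islands on polyacrylamide. Plasmids on glass may behave differently, but any mixing could make a silent enhancer look active.

1. In a single run, print several slides with alternating GFP and mCherry plasmids at your intended spacing. Include plasmid-free spots.
2. Seed some slides directly, allow attachment and incubate them in their original medium.
3. Rinse a second set before adding cells, and a third set once cells have attached.
4. At 48 hours, calculate the proportion of wrong-colour cells over plasmid spots and of fluorescent cells over empty spots.

An increase with the early rinse points to displaced DNA, since no cells were present. An increase with the later one could involve DNA or cells. If every set is high, investigate printing carry-over, DNA release and cell movement. If all are similarly low, washing has no detectable cost.

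Seed the library unwashed unless a washed set does better.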